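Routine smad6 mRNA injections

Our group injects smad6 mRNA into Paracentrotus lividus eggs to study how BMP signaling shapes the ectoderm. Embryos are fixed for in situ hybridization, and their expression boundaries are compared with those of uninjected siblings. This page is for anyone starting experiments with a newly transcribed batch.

1. Titrate each batch before calling its effect BMP-specific. Smad6 spares Nodal targets below roughly 180 µg/ml but suppresses them above roughly 220 µg/ml. Cover both ranges, because RNA quality and injected volume shift these approximate limits.
2. Choose a concentration that eliminates msx yet retains chordin at swimming blastula. Blocking either pathway eliminates msx, so chordin is what shows that Nodal still works.
3. Confirm with onecut/hnf6 at gastrula. Dorsal expansion matches BMP knockdown, whereas staining all around the ectoderm resembles Nodal loss and calls for less mRNA.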